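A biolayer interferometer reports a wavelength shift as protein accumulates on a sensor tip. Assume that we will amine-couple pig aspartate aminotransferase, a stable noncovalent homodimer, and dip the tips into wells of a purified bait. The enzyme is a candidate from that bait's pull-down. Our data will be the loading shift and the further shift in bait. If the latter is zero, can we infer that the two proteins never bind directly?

The bait response is roughly proportional to the number of accessible sites multiplied by their occupancy, C/(KD + C), where C is bait concentration and KD is the dissociation constant. A zero can therefore mean weak binding or no accessible sites. Raising C addresses only the former.

In surface plasmon resonance, immobilized commercial glutathione S-transferase binds truncated prostacyclin synthase only after a brief pH pulse halves its signal. The favored explanation, still unproven, is that a departing subunit uncovers the site. Were the same true of our enzyme, intact dimers would hide a real interaction.

To derive a check, let the loading shift be L. If an oligomer has n identical subunits and only one is tethered, washing off the others leaves about L/n. For dimers of which a fraction q are tethered through both chains, the remainder is qL + (1 − q)L/2, or L(1 + q)/2. Thus we want q near zero and a remainder near L/2.

1. Try light activation and low loading to keep q small. Prepare parallel tips with an unrelated dimer, and record L for each.

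2. Dip into bait at up to 25 µM and separately into an unrelated protein, without acidic regeneration.

3. If bait does not bind, dip both kinds of tip briefly in acid and return them to buffer. Lacking a proven recipe, start with 10 mM glycine for 30–60 seconds, going from pH 3 toward pH 2 only as required.

4. Require a remainder near L/2 on both. Otherwise the result is undecided, so alter the coupling or pulse and repeat.

5. Retest bait at 0.1–1 µM, then higher if necessary, matching the unrelated protein's concentrations.

Mass loss says nothing about folding. A halved but unresponsive tip therefore demotes the hit without excluding it, and comparable new binding in either control counts as nonspecific. Concentration-dependent binding restricted to enzyme and bait justifies testing a monomer obtained without the pulse, such as a mutant with verified folding. Leave the hit unconfirmed if that fails, because the mutation could have changed the site. If it binds specifically, accept direct binding of the monomer in vitro.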